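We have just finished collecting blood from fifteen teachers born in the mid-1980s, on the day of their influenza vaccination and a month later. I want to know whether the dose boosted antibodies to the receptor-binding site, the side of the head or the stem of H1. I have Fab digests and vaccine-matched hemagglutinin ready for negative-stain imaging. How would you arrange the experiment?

First add hemagglutinins resembling those your teachers grew up with, such as seasonal H1 from 1986 and 1999. Vaccination can recall antibodies whose Fabs bind those stably but leave the current protein before it reaches the grid.

Prepare six separate complexes per teacher, crossing both visits with all three proteins. Look for gains between visits on the same protein, so that existing antibodies aren't credited to the dose, and pool those gains. Nobody knows how often this adds sites within H1, so confirm any additions with competition assays on both bleeds.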